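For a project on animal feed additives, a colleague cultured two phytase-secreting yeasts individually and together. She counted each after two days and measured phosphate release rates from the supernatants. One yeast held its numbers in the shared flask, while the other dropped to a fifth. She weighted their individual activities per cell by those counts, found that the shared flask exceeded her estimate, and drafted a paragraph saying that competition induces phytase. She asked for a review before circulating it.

Enzyme accumulated in a culture need not track cell number, because it can reach a ceiling as density rises. The declining yeast may therefore still deliver most of its usual phytase, although the draft allows it only a fifth. That alone could explain the excess.

She should first compare the shared flask with the unweighted sum of the individual cultures, which is the right benchmark if both yeasts remain at their ceilings. She should also verify that pooled supernatants give additive rates after dilution is considered.

Whether these yeasts saturate needs testing. Each should be grown by itself to densities spanning its two counts, with identical starting phytate and duration. She can then compare proportionality with V(n) = un/(K + n), where u is the ceiling and K the density giving half of it.

Adding the curves at shared-flask counts gives P, and at individual counts gives S, which should match the benchmark. The revision should state P − S as the abundance effect and observed minus P as apparent secretion change, with uncertainties. Only a clearly positive remainder would suggest induction.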